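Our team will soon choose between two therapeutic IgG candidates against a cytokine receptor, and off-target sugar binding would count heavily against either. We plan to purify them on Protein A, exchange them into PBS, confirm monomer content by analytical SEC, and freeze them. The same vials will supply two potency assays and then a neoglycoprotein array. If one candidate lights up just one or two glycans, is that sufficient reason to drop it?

Not with that sample history. Freezing IgG in plain PBS can produce false array signals that look selective and strengthen with each thaw, while analytical SEC stays normal. Brief acid exposure can produce false signals too. You could discard a good candidate over its handling, so proceed as follows.

1. Neutralize the Protein A eluates promptly, then run preparative SEC to get clean starting material. Measure the concentration and keep a portion of each candidate unfrozen.

2. Before the first freeze, add one volume of 1 M trehalose to four of antibody. This gives 0.2 M trehalose and 80% of the starting concentration. BSA at 1% also reduces the artifact, but trehalose suits your later absorbance and SEC work. Store single-use aliquots at −80 °C.

3. Set aside a little plain antibody for freezing too. Array unfrozen, plain-frozen and trehalose-frozen portions at equal concentrations, with the frozen ones taken through the number of cycles you expect in practice. Include an unrelated protein-specific IgG treated in the same three ways.

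4. Inspect DNP-BSA and the α2-8, α2-4-linked Kdo trisaccharide, which can light up after freezing or acid. Acid can also add binding to a highly charged glycosaminoglycan and to Galα1–4Gal on the CETE linker. Distrust a hit on these that ignores close relatives or the same glycan on another linker. DNP-BSA binding alone doesn't prove damage, as polyreactive antibodies also bind it.

5. If only the plain-frozen portion gains signals, flag those spots and use stabilized material. If the trehalose portion gains them as well, switch to BSA or avoid freezing. If suspect signals are present before freezing, repurify by preparative SEC and retest. If all portions are clean, plain freezing suits that candidate.

Count sugar binding against a candidate when it persists in repurified, never-frozen material, and make your choice on those profiles.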